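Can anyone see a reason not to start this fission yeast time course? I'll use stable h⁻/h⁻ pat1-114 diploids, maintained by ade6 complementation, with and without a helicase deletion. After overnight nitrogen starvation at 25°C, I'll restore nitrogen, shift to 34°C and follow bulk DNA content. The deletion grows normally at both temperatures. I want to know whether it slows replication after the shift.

Best answer: Heat sensitivity of the mutant is the obvious objection, and its normal growth at 34°C answers that.

Selecting for chromosome number and then averaging over the culture can mislead when the response also depends on a trait that varies among cells. In ordinary h⁺/h⁻ diploids selected through ade6, some cells express only one mating type and should stay at 2C, while others mate and enlarge the upper peaks. Switching at mat1 is probably responsible, and doubly selected nonswitching H1Δ17 diploids are the remedy there.

That problem requires meiosis to depend on mating type, or cells to find opposite-type partners. Neither applies to you. Inactivating Pat1 bypasses mating-type control, and a stable h⁻/h⁻ culture offers no partner to mate with. Keep the ade6 selection, run the time course as written, and report the result as replication in Pat1-induced meiosis.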